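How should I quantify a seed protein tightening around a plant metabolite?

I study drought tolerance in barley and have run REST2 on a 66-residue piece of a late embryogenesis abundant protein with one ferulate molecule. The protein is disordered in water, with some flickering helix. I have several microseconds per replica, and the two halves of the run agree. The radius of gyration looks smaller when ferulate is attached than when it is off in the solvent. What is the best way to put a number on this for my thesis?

Best answer: You need one more simulation, with the protein alone. Frames where ferulate has drifted away can be roughly 1 Å more expanded than a true ligand-free (apo) ensemble, even when convergence checks pass. That could be your whole effect. One proposed reason is that the ligand captures compact shapes and leaves an extended, poorly sampled remainder.

Run the apo system with the same force field, box and temperature ladder, for a comparable time. Until then, you can describe how attached and detached frames differ, but ferulate's effect is undetermined.

Next, take the unscaled replica and call a frame bound if any ferulate heavy atom is within about 6 Å of a protein heavy atom. For the radius of gyration, report ΔRg = Rg(bound) − Rg(apo), with error √(σ²bound + σ²apo) from blocking. If ΔRg is within that error, you have no detectable change in mean size. All frames versus apo gives the net effect at your concentration.

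Report unbound versus apo too. They should agree at full equilibrium in a large box, so a mismatch suggests limited sampling or residual perturbation. If it is comparable to your original gap, that gap is not evidence of tightening. Little is known about its size or direction across proteins, so see whether independent repeats reproduce it.

Then examine helicity, since compact helical conformations can become more common without moving the mean. Calculate Sα = Σ(1 − x⁸)/(1 − x¹²) over six-residue windows, where x is the window's RMSD from an ideal helix divided by 0.8 Å. Plot F = −RT ln P(Rg, Sα) for apo and bound frames.

Finally, set an Sα threshold just above the main apo minimum and an Rg threshold around the compact basin. Compare the compact helical populations with errors, and shift both thresholds to test robustness. Present any change as a force-field prediction awaiting experiment.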